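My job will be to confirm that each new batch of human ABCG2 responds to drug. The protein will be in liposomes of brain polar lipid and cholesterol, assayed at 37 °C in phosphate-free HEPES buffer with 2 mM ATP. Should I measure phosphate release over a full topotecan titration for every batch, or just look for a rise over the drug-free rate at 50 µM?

Background from the buffer isn't a concern, as it contains no phosphate. I do pause at taking faster hydrolysis as the sign of a working pump, when the pump also cycles empty. Cargo can lower the rate if the empty cycle is the quicker of the two. That happens with topotecan and ABCG2 in MSP1D1 nanodiscs, probably through slower closure, even though estrone-3-sulfate can still push their high basal rate higher. There, this test would condemn good batches.

But the reversal needs that fast empty cycle, and my batches will be in cholesterol-containing liposomes. Basal activity is low in them, and 50 µM topotecan is known to stimulate. A titration would use more protein to answer the same yes-or-no question. I'll take the single concentration, run replicate wells with and without topotecan, and pass batches that show a clear rise.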